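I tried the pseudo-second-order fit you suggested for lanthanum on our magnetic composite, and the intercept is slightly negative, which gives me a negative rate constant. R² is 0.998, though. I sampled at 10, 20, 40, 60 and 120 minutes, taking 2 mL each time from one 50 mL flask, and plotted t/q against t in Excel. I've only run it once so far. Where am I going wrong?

Most likely, uptake was essentially finished before your first sample. The intercept is 1/(k × qe²), so fast uptake puts it close to zero, and a little scatter can tip it negative. The R² is little reassurance, because t/q against t gives an excellent straight line even when q is constant.

Plot q itself against time. If it is flat from 10 minutes, you have an estimate of the equilibrium uptake, but no fit will recover a rate constant. If it is still rising, check for one bad late point and make sure Excel is using an XY scatter chart.

If q falls, check your volume correction. Multiplying the whole concentration drop by the shrinking volume makes q look 16% low by the last sample, which can give a negative intercept. If you withdrew only liquid, take the initial lanthanum mass, subtract what is still dissolved and what left in earlier samples, and divide by the sorbent mass. A decline that survives this suggests pH drift or composite breakdown, so check the final pH and dissolved iron, and hold the pH steady if it moved. Some unstable sorbents release part of what they first capture, though yours may not, so check that any decline repeats. If it does, skip the fit, which only describes rising uptake, and sample out to 24 hours to take qe from the late plateau.

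For the next run, sample at about 0.5, 1, 2, 3, 5, 10, 20 and 60 minutes, in triplicate, with a true zero and a sorbent-free control. Take 1 mL samples from 200 mL at the same dose, and keep the pH near 5 to avoid precipitation. Use a syringe filter and record the time of filtration, because uptake continues during magnetic separation.

Then fit q = k × qe² × t/(1 + k × qe × t) directly with Solver, minimising the squared errors in q and starting qe at your plateau value. If even the earliest points are on the plateau, try a lower sorbent dose, or simply report that equilibrium was reached within your first sampling time.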